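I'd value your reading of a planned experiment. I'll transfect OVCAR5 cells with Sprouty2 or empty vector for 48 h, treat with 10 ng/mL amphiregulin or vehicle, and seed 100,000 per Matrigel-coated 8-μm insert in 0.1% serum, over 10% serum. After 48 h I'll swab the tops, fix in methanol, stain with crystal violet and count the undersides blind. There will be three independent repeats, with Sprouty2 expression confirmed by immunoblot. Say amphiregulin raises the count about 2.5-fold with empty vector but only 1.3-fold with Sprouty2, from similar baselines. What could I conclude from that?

Suppose we report that Sprouty2 restrains invasion and turn out to be wrong, despite a good blot and matched baselines. Working backwards, the blind spot is the count, because a cell that crossed the membrane looks just like one born underneath it. Amphiregulin could have driven division, and Sprouty2 could have blocked that.

How much growth would we need? A 2.5-fold increase takes about 1.3 extra doublings in 48 hours, beyond what vehicle-treated cells manage. At a rough doubling time of one to two days, that means approximately doubling the growth rate or more. Yet cells underneath already sit in 10% serum, where 10 ng/mL of a fairly weak EGFR ligand should add little, and many arrive late. Cells on top may benefit more, but serum diffuses up to them too, and 100,000 cells is already crowded on a standard 24-well insert. Growth might contribute a few tens of percent, but is unlikely to supply the whole effect. A parallel cell count in matching media would put a number on it.

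Could Sprouty2 instead just make the cells sick? To erase most of the response, that would need to be substantial, and we'd expect a lower vehicle count too. The similar baselines argue against it.

We can therefore conclude that amphiregulin promotes OVCAR5 invasion through Matrigel and that Sprouty2 overexpression strongly blunts this response, from a 150% increase to about 30%, with little effect on basal invasion. That fits dampened EGFR signalling, although it doesn't identify the step affected, separate motility from matrix degradation or establish what endogenous Sprouty2 does.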